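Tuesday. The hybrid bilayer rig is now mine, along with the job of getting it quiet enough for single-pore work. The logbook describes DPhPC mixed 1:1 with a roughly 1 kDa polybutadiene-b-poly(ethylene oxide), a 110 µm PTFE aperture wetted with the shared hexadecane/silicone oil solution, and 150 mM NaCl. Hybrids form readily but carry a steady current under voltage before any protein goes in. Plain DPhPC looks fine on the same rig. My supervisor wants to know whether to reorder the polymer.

The natural first move is to break the membrane and refold it a few times, then buy new polymer if nothing improves. But each attempt would sit on the same oil, which remains around the aperture after the pentane has gone. Ours contains silicone oil, and this blend is said to leak with that mixture while sealing on hexadecane alone. The good DPhPC traces don't clear the pretreatment, since plain lipid is happy with either.

So the oil gets changed first. I'll mount new film in a chamber with no silicone on it, dab the aperture with a drop of 4% v/v hexadecane in pentane, and leave it about two minutes. My lipid controls will get the same. Next comes buffer, then the 1:1 blend at 5 mg/mL in pentane. I'll take the buffer level below the aperture, bring it back up, and let things settle for five to ten minutes.

Still without protein, I'll read the steady current at zero and 100 mV and work out G = [I(V) − I(0)]/V. I'm aiming for less than 0.1 nS, meaning a difference under 10 pA. I must also look at capacitance so that I don't celebrate a hole blocked with oil.

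One good membrane won't answer the purchasing question. The warning about silicone is only qualitative, and I don't know the mechanism or how large a leak to expect. I'll run lipid and hybrid on each pretreatment, with several independent membranes apiece and the old chamber reserved for silicone. If the extra conductance appears only where hybrid meets silicone, we keep the polymer. If hybrids also leak on clean hexadecane, the stock deserves a closer look.

Once the seal is good, I'll add pores and remeasure their conductance, as the blend can favor a smaller oligomer.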